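Find almost no ecdysis-triggering hormone in a molting crab's storage organs, and you might announce that it has all been released. But the hormone sits in small patches, and the organs are especially delicate at that stage. Your forceps alone could produce the result by leaving those patches behind.

Now take a retina, dissected and laid flat. Its outskirts contain relatively few cells, and variable amounts get cut away. Count what remains and you overestimate density while underestimating the total. In crab and retina alike, the missing piece is unlike the rest, so its absence passes for biology.

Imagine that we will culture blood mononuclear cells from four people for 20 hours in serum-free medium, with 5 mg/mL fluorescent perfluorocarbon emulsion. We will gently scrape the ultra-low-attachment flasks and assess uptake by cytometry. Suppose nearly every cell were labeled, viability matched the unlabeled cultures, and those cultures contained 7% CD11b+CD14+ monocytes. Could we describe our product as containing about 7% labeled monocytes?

Ask which cells those checks describe. They describe the ones that came out, and when collection favors certain kinds, the collected material can look excellent while its proportions are wrong. Scraping is our dissection, and the monocytes may be our missing patches, because they appear stickier after labeling. We would be overstating their share. The match is imperfect, since uptake may also pull CD14 inside cells that we did recover. Both explanations remain unproven, so we must search the tube as well as the flask.

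We cannot claim 7%. The measured fraction can drop 8- to 17-fold with overnight labeling, even with these precautions and unchanged viability. Few donors underlie that estimate, but plan for 5–12% of baseline, here about 0.35–0.8%. Give monocyte recovery its own test: count absolute yields in paired cultures, stain whatever a further cold EDTA rinse releases, and use CD33 with HLA-DR to identify monocytes without relying on CD14.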